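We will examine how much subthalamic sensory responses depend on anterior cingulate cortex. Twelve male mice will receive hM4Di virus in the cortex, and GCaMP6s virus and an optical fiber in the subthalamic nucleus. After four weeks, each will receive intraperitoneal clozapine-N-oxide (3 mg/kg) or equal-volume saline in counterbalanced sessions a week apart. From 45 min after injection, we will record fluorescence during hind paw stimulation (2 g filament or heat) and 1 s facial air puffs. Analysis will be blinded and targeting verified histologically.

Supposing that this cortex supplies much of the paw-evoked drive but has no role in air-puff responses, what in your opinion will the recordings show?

Activating hM4Di should reduce cingulate output during your recording window, but clozapine-N-oxide also yields some clozapine, which can act on native receptors. To mimic your predicted result, it would have to suppress paw responses substantially while sparing air-puff responses. At 3 mg/kg in mice, off-target effects are usually modest, and general sedation should affect both. A selective analgesic effect is not formally excluded without drug-treated mice lacking hM4Di, but it is unlikely to rival the loss of a major input.

The optical components have side effects too. GCaMP6s buffers calcium and blurs timing, the fiber damages some tissue, and flinching or blood volume changes can alter fluorescence. The indicator and implant are common to both sessions, however, and ordinary excitation light will not activate hM4Di. Movement would need to rival the calcium signal to mislead you, which is unlikely with good expression and a secure implant.

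Injection stress is matched by saline, while counterbalancing and the week between sessions limit the influence of heat sensitisation, air-puff habituation and residual drug. None should create a consistent paw-specific difference.

You should therefore see clearly smaller calcium responses to both the filament and heat after clozapine-N-oxide than after saline, with air-puff responses essentially unchanged. The paw responses will probably persist at reduced amplitude, because hM4Di inhibition is incomplete and other inputs remain. The preserved air-puff response will show that the subthalamic nucleus can still respond normally to another source of drive.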